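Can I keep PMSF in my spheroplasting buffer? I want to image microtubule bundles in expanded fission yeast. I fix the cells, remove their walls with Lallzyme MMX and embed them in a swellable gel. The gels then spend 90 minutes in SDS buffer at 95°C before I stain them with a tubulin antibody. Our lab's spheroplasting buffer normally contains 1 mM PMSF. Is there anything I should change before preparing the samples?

Best answer: You can keep the PMSF and follow your usual protocol.

The inhibitor becomes a concern when cells receive only a brief, minimal proteinase K digestion, around 3 U/ml of measured activity, to preserve a fluorescent protein's own signal. Lallzyme has weak protease activity that appears to do part of the homogenization under those conditions, so blocking it can leave cells small or distorted. The evidence for that explanation is limited.

Your gels spend 90 minutes in hot SDS. Denaturation loosens the cells, and you have no marginal protease dose for Lallzyme to supplement. Proceed as follows.

1. Fix as usual, wash in PBS, and wash twice in citrate/phosphate buffer, pH 5.8, containing 1.2 M sorbitol.
2. Digest the walls with your established Lallzyme dose. Add the PMSF fresh, since it decays in water, and inspect a drop of cells to confirm wall removal.
3. Wash out the enzyme with PBS containing 1.2 M sorbitol.
4. Anchor and polymerize with your normal reagents. You do not need a radical scavenger to protect the dye, because it arrives after the gel has set.
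5. Denature for the full 90 minutes at 95°C, then wash out the SDS thoroughly.
6. Stain with the primary and secondary antibodies, washing after each, and include a nuclear counterstain.
7. Change the water until the gel stops growing, and divide its final diameter by its starting diameter.
8. Measure cell width and nuclear diameter against unexpanded cells. Both ratios should be close to the ratio for the gel.

If you see hourglass shapes, improve wall digestion, because remnants are pinching the cells. If the outlines are smooth and the ratios agree, go ahead and image your bundles.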